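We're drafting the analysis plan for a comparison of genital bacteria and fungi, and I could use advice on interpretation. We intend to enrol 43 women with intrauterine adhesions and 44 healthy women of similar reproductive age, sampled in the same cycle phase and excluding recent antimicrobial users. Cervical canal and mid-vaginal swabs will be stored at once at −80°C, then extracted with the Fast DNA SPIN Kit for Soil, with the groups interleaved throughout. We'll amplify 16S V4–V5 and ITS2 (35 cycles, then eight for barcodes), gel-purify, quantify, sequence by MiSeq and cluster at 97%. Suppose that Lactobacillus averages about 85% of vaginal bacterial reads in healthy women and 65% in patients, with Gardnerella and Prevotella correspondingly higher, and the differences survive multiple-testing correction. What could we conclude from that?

Let's follow a bacterium off the vaginal wall. It is lifted onto a swab with millions of neighbours, meets air, and is frozen within minutes. An anaerobe such as Prevotella may die, but its DNA stays, and nothing has time to outgrow anything else. It thaws into lysis buffer and is bead-beaten, which opens even thick-walled Lactobacillus and Gardnerella. So we measure something close to the community we sampled, with extraction and primer biases shared by both groups.

Along the way, its DNA is joined by stray DNA from swabs and reagents, and we amplify for 43 cycles. Could that produce our difference? Contaminants would have to supply roughly a quarter of the reads, selectively in patients. Vaginal bacterial DNA normally exceeds that background by orders of magnitude, our groups are interleaved, and Gardnerella with Prevotella is a characteristic vaginal community. We can dismiss that explanation here, though blanks matter for the much scarcer fungi and for rare cervical taxa.

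Now let's ask what our bacterium's neighbourhood looked like. Most women have either overwhelming Lactobacillus dominance or a mixed community, so a mean of 65% need not describe a typical patient. If those states were roughly 95% and 15% Lactobacillus, our means would correspond to about five or six healthy women and sixteen patients with mixed communities. That leaves the difference intact, but we should plot each woman's profile.

We could conclude that, in this population, adhesions are associated with a lower relative abundance of vaginal Lactobacillus and more Gardnerella and Prevotella, a shift towards a bacterial-vaginosis-like community. That would not establish absolute numbers, anything about fungi or the uterine cavity, or causal direction, since adhesions and the procedures preceding them could themselves alter the flora.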